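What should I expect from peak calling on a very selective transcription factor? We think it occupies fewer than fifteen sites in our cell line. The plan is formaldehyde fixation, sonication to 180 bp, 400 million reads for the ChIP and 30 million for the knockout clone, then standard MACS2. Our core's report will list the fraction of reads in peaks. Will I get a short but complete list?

Best answer: People will fret when the fraction of reads in peaks comes in below 1%, but that is normal with fifteen sites. I would look at the lopsided comparison. You are trusting a normalisation step to bridge more than an order of magnitude, and multiplying a big dataset by a small number doesn't necessarily reproduce a small dataset.

In your pipeline, that step brings 400 million reads down to the weight of 30 million. With so few sites, it can cost about half the peaks you would get from a control-sized sample. Nobody has established why, and the evidence comes from a single factor on old MACS2. Still, your list could be short and incomplete, and its shortness would look like just what you predicted.

Because MACS2's scaling isn't equivalent to subsampling, do the subsampling yourself:

- Before deduplicating, run `samtools view -b -s 1.1` on the ChIP file, then repeat with 2.1 through 5.1. Each subset has about 40 million reads, within 1.5 times your control.
- Call each against the knockout at q = 0.05. Run the whole library as a diagnostic, and don't rely on it if it finds fewer peaks.
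- Get the fragment length L from strand cross-correlation, and recall the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`.
- Put all ten pairs of relaxed lists through irreproducible discovery rate (IDR) analysis, keeping peaks that consistently pass 0.01.

If the IDR list matches the default subset calls, that suggests strict thresholds aren't what made it short.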